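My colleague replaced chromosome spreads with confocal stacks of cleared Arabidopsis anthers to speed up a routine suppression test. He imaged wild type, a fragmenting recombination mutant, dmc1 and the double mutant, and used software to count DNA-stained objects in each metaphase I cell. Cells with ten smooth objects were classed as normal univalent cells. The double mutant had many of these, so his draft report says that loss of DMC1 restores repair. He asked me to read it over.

The conclusion is premature, because counting objects in three dimensions has the same weakness as inspecting a spread. A chromosome with broken chromatids can still form one smooth object, probably because sister cohesion binds the pieces. Better segmentation cannot count pieces that have yet to come apart.

He should image slightly older anthers and base the verdict on anaphase II to early telophase II, aiming for 50 or more cells per genotype from several plants. Metaphase II cannot substitute, as the centromeres remain paired. After checking against spreads that his stacks resolve small fragments, he should record fragments and bridges per cell and compute each plant's fragmented fraction at each stage. The masking mechanism is inferred, and this comparison will show how much his original count missed.

He should also open siliques and compare seed numbers with dmc1. His claim stands if late damage and fertility both resemble dmc1 and breaks are shown to occur. If fragments appear in almost all late cells, he should report a gentler first-division phenotype with persistent repair failure.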